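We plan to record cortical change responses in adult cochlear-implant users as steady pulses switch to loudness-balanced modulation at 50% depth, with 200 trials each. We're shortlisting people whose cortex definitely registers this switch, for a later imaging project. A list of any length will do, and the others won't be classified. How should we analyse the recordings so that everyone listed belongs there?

You're selecting on a signal that can be missing when the underlying ability is present, and such screens lose true positives. Yours probably will. At partial depths, most implant users show no change response even though many still encode the modulation, which is why it gives inflated thresholds.

But a miss can only leave someone off your list. It can't put the wrong person on it, and you need neither a quota nor a verdict on the rest.

Use the ordinary analysis. Fix the latency window and significance criterion in advance, test each average against its noise, and list those whose waveform repeats in both halves of the trials.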